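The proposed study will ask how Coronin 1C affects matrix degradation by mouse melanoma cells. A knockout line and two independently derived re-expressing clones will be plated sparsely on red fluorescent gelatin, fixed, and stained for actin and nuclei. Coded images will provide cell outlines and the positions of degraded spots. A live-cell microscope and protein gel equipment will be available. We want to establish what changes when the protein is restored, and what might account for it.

Spots beneath cells and spots in open gelatin will be analysed separately. In the mouse melanoma line where this is known, loss of Coronin 1C raises distant activity more than local activity, without clearly changing the percentage of degrading cells. Under-cell scoring would miss the larger change, and pooling would hide the difference.

1. We will plate equal numbers, leaving open gelatin, and incubate all lines for 24 hours. A coverslip without cells will provide an estimate of false spots.
2. We will threshold the cells and subtract their area from the field to obtain the cell-free area. Each spot will be classed as underlying or outside.
3. The percentage of degrading cells will be 100 × cells with underlying spots ÷ all cells. Local activity will be underlying spots ÷ degrading cells. Distant activity will be outside spots ÷ cell-free area.
4. If distant activity differs, we will track live cells on the same gelatin every 10 minutes for 16 hours. If the line with more distant spots is faster, travel will remain a confound. Similar speeds will argue against greater travel, although more degradative cells could still leave more footprints.
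5. Before proposing secretion, we will run zymography and immunoblots on serum-free conditioned medium, loaded by cell count.
6. We will then deplete the candidate protease, MT1-MMP, and repeat all three readouts.

How distant spots form is unsettled. Delivery of protease on vesicles is one possibility, and footprints of departed cells have not been excluded. Steps 5 and 6 test release and dependence, but cannot prove that released protease makes the spots.

If distant spots do not exceed the blank, we will rely on under-cell counts, noting that diffusely acting protease could go unseen. If they exceed it, we will report both compartments and make no claim of secretion from position alone.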